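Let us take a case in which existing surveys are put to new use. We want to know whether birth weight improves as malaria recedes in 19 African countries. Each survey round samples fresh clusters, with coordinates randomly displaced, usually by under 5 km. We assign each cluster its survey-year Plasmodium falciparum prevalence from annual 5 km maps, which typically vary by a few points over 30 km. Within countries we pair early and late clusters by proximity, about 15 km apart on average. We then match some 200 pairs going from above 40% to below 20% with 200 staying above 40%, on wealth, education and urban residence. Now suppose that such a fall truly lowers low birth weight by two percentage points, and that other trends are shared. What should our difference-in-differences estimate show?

Let's stand where the mother and fetus stand. What they experience is months of infectious bites and placental infection around home. Our late mother lives about 15 km from our early one, so could we be mistaking a change of address for a fall in malaria? We would need location to explain much of a drop exceeding 20 points, yet the maps typically vary by only a few points over twice that distance. Displacement under 5 km adds less still. Villages can differ more than smooth maps show, but fresh sampling should not systematically put late mothers in safer ones. Both places will generally have experienced a real decline.

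Now we follow the baby to measurement. Weight is fixed at birth, but the survey may come a few years later, so the pregnancy saw somewhat earlier prevalence. That could soften the contrast where malaria fell just before the survey. With a large, gradual decline between rounds, however, both early and late pregnancies lag similarly, and most of the contrast survives.

With other trends shared, we should see low birth weight fall by about two percentage points more in the declining pairs than in the persistently high pairs, giving an estimate near −2 points, within sampling error.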